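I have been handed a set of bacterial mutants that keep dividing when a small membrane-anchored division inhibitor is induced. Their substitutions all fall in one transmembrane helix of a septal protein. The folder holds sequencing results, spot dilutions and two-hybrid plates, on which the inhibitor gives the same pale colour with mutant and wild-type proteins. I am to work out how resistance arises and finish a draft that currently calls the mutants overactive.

The draft assumes that the inhibitor still reaches its target, and the plates cannot tell me that. A full-length two-hybrid signal can look unchanged even when recruitment in native cells is essentially gone. Overexpression or extra contacts might sustain the colour, but the cause is unknown. With every substitution in one helix, I should test recruitment first.

I will put each allele at the native locus, since any remaining wild-type protein could recruit the inhibitor. Then I will image fluorescent inhibitor with an independent division marker and divide the number of rings containing inhibitor by the total marked rings. Diffuse inhibitor beside intact rings means failed recruitment, provided a blot shows intact fusion at similar levels. If it is rapidly degraded, I will delete the responsible protease in every strain compared.

Next I need a better binding probe. I will make truncations and domain swaps with a protein of similar topology, scoring localization and growth inhibition separately. I want a stable piece that reaches the septum alone, even faintly and without inhibiting. If one exists, I will repeat the two-hybrid assay with it against wild-type and mutant targets, keeping the whole inhibitor alongside. I will confirm by co-immunoprecipitation in the native organism, normalizing recovery to wild type across biological replicates.

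For specificity, depleting the target should delocalize the inhibitor, while depleting another complex member should not. Inhibitor substitutions at the proposed interface should remove both localization and inhibition. A predicted structure would only be supporting evidence.

Finally, I will measure cell length without inhibitor, because hyperactive division mutants are typically short. Lost localization, weaker segment binding and normal length would have me rewrite the draft around impaired recruitment. Persistent recruitment or short cells would justify pursuing tolerance or activation. The precedent is thin, so my own images must settle this.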